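Anyone measuring a scarce mitochondrial damage mark would assume that isolating mitochondria helps. I read that in flies lacking parkin it hides most of the buildup, probably because the damaged organelles separate into discarded fractions. Whole-fly lysate reveals it. So altering an object can change where a spin sends it.

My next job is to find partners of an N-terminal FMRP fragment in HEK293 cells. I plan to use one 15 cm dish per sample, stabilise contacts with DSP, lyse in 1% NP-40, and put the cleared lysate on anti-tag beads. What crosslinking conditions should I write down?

I too will be altering something and then trusting a centrifuge to leave it in the expected place. My crosslinked complexes correspond to the damaged mitochondria, and my clearing pellet to the discarded fractions. At the customary 0.5–1 mM DSP, most of this fragment does pellet, probably netted into larger assemblies. I would lose bait and might dismiss real partners.

I can't borrow the whole-lysate remedy, since I want soluble complexes in mild detergent. Nor could the flies tell me that this fragment stays soluble at 1–10 µM, some hundred times lower. Three halvings would get nowhere near it.

I'll pencil in 10 µM for 30 minutes at room temperature, and test zero plus 0.5–100 µM at constant cell density. After quenching with 20 mM Tris, I'll blot both fractions for the fragment and endogenous FMRP, and keep the highest dose before either moves toward the pellet.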